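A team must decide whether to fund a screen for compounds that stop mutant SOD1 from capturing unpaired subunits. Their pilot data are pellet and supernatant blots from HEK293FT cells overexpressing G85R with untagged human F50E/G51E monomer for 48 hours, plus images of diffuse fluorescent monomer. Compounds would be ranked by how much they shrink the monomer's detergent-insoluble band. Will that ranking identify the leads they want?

A pellet records insolubility regardless of its cause. Untagged F50E/G51E alone pellets roughly like the disease mutant A4V under these conditions, despite its soluble-looking fusions. Therefore a perfect capture blocker could leave a heavy band, while a compound that merely solubilizes monomer could rank first.

Before funding, measure pellet divided by supernatant for monomer alone under screening conditions, beside wild type and A4V. Proceed only if it is near wild type. Otherwise require an independent association assay, because co-expression alters the background and subtraction cannot rescue the ranking.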